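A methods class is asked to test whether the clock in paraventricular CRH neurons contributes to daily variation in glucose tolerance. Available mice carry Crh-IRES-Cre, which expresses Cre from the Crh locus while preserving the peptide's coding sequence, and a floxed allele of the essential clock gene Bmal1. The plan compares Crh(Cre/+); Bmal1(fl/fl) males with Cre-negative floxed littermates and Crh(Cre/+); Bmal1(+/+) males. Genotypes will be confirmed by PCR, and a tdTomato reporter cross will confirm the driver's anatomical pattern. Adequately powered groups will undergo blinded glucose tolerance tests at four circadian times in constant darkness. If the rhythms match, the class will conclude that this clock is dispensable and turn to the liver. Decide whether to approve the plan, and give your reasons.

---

Since the class intends to act on a negative result, what matters most is whether the rhythms could match even though this clock contributes.

The experimental mice differ from controls in more than the intended deletion. The Cre insertion could alter CRH production despite preserving the coding sequence, but the Cre-positive controls share that insertion. Any effect of the floxed allele alone is covered by the Cre-negative littermates. Cre will also act in CRH cells outside the paraventricular nucleus, which would complicate a positive result but is unlikely to cancel a real effect neatly. Persistent input from the suprachiasmatic nucleus could keep clockless neurons rhythmic, but that would be a legitimate sense in which their own clock is dispensable.

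There is also the possibility that the intended difference is largely missing. Routine PCR shows which alleles a mouse inherited. The tdTomato cross shows where Cre has recombined the reporter, which is a different locus. From general knowledge of these tools, common tdTomato reporters respond to very little Cre, and excision of a single copy makes a cell bright. Stopping the clock requires excision of both Bmal1 copies, which may be much less efficient, and one remaining copy generally sustains oscillation. The nucleus could therefore look perfectly targeted while many of its CRH neurons still keep time, possibly enough to sustain a normal hormonal rhythm.

Nothing in the plan excludes this. Blinding, statistical power and both control groups would give the same reassuring result whether the clock was unnecessary or had never been removed. I cannot say that deletion will be poor, but I am confident that the proposed checks cannot establish it.

I would approve the plan only with one addition before the glucose tests. Stain for BMAL1 in reporter-marked paraventricular neurons from floxed and wild-type Cre carriers, at a time when the protein is normally abundant, and count the fraction that have lost it. If loss is nearly complete, matching rhythms would support dispensability under these conditions. If many neurons retain it, the class has no grounds yet for turning to the liver.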